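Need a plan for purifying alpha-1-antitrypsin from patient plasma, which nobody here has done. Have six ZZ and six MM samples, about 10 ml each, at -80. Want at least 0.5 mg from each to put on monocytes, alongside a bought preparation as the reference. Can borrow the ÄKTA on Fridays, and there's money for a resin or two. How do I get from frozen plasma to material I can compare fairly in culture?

Use Alpha-1 Antitrypsin Select affinity resin from Cytiva, followed by a Q anion exchange polish. Expect 10 to 15 mg in each MM sample but only 1 to 2 mg in each ZZ, so practise on spare plasma first. Check that no ZZ donor was on augmentation therapy, which would contribute M protein.

- Thaw quickly, chill, spin at 10,000 g for 15 minutes, dilute threefold in 20 mM Tris with 150 mM NaCl at pH 7.4, and filter.

- Load slowly onto about 2 ml of affinity resin, wash to baseline and elute with 2 M MgCl2 in Tris. Use separate columns for each genotype to prevent carryover, and keep the flow-through.

- Desalt promptly into 20 mM Tris at pH 8, bind to a 1 ml Q column and elute with a gradient to 400 mM NaCl.

- Exchange into endotoxin-free PBS, sterile filter and freeze single-use aliquots at -80°C. Keep Z protein cold and around 1 mg/ml or less, because warmth and concentration promote polymerisation.

Run one ZZ and one MM each Friday, giving six weeks of purification. Sanitise the ÄKTA and Q column with 0.5 M NaOH beforehand, but follow the affinity resin's own cleaning limits. If time is short, do the capture by gravity on Thursday. If ZZ recovery is marginal and the capture looks clean, omit Q for all samples.

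For a fair comparison, put some bought protein through the whole process and test it beside the unprocessed product and a buffer-only mock purification. Check each preparation by SDS-PAGE for purity, native PAGE for polymers, elastase inhibition for activity, and an endotoxin assay, aiming below 0.05 EU/ml in culture. Dose by protein mass and report activity alongside, as Z is somewhat less active. If polymers are substantial and you want to compare monomers, replace Q with size exclusion.

Measure free thiols per molecule too, using a fluorimetric assay after buffer exchange. The single cysteine, Cys232, will probably be mostly capped in your preparations, so a thiol-poor reference such as Prolastin is a closer match than Zemaira, which is made with a reducing step. The free thiol appears to matter for indirect suppression of LPS-induced IL-1β. Whether it matters with the protein directly on monocytes is uncertain, so pilot both products if IL-1β is a readout.

Plan small cultures, since 0.5 mg supplies only ten 100 µl wells at 0.5 mg/ml.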